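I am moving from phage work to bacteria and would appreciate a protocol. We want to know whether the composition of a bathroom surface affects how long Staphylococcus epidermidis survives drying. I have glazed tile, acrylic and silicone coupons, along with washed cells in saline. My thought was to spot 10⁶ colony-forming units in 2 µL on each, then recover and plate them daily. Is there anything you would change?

I would equalize the cells per wetted area. Your spots will probably spread on glaze and bead on silicone, so you would be changing crowding along with composition. Dried viruses stay detectable longer in denser deposits. Applying that to bacteria is an extrapolation, so build in a check.

First, photograph 2 µL of saline on each cleaned material with a scale, and measure the footprint. Pick a density well above detection, such as 10⁵ colony-forming units/mm². If the liquid will stay within and fully cover equal marked areas, use the same dose and volume throughout. Otherwise, multiply your target by each footprint to get the dose. A 3 mm² spot then needs 3 × 10⁵ units, and a 10 mm² spot needs 10⁶. Report those doses and their drying times.

Next, add a series at 10⁴ units/mm² on all three materials to see whether crowding matters for your cells. Hold temperature and humidity steady, and compare times to one detection limit. Consider composition as an explanation only for differences that persist at equal density.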